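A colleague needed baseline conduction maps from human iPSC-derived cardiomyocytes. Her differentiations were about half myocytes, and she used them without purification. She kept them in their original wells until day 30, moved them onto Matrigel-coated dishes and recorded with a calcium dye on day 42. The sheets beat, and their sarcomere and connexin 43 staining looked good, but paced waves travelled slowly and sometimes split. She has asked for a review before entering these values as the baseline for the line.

These values should not become the baseline yet, because the cells were dissociated on day 30. At around day 20, unpurified cultures can lose much of their ability to rebuild a uniformly conducting sheet. They tend to settle into poorly connected clusters, and twelve days of recovery cannot be relied on to repair that. Good staining does not establish uniform conduction.

She should keep the day 42 recording and move the transfer forward.

1. Replate between days 12 and 18, once beating is coordinated. Day 15 leaves some margin.
2. Use about 5 minutes of TrypLE at 37°C, and seed on Matrigel in RPMI/B27 with 10 µM Y-27632.
3. Let the cells do all their remaining ageing in those dishes. They need at least 10 days, and this schedule gives them 27.
4. Use one replating day for every group, and keep undissociated wells to map at the same age.
5. Pace at 60 and 100 bpm, since some defects appear only at the faster rate. Require 1:1 capture and unbroken wavefronts.
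6. At 100 bpm, take calcium traces from two equal regions at least 10 mm apart along the wave's path. Align the first peaks and calculate the correlation. Treat 0.8 or above as a guide to uniformity, calibrated against the controls because noise also lowers it.
7. Compare velocity and maximum capture rate with the controls, and check that a map of each pixel's amplitude shows connected branches rather than islands.

The day 20 boundary is approximate, unexplained and based on limited evidence. She can locate it for her line by replating on days 14, 18 and 24 and mapping everything on day 42. If the early transfers and undissociated wells also conduct slowly, she should look for another cause.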